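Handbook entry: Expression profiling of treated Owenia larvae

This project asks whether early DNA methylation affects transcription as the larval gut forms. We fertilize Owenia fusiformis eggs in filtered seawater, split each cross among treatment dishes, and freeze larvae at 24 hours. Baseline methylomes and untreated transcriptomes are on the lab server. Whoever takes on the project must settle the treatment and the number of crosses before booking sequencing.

1. Pilot zebularine (10, 25, 50, 100 µM) beside GSK-3484862 (5 µM, unproven in annelids) and matched solvent controls. Mammalian favorites mislead here, since decitabine blocks cleavage and 5-azacytidine harms without detectably demethylating.
2. Run shallow enzymatic methyl sequencing on three or more crosses, because appearance cannot reveal methylation.
3. Adopt the lowest reliably demethylating dose that preserves gastrulation and patterning. Accept a few percent, because zebularine may give no more.
4. Book 8(s/d)² + 2 crosses, with d the observed loss and s the standard deviation of paired differences, for roughly 80% power.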